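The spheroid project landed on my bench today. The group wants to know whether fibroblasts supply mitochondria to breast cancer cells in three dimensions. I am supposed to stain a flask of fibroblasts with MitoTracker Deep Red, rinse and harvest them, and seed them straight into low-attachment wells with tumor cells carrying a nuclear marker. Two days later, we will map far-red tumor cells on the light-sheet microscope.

What else could turn a tumor cell far-red? Freshly stained fibroblasts shed dye even after rinsing, and here they would shed it while packed against their recipients. My map could simply show where dye diffused. I can't wash the inside of a spheroid, so the fibroblasts must spend a day losing that dye before I assemble it.

One day ahead, I will label the monolayer (100 nM, 20 minutes, 37°C), give it a PBS rinse and five medium washes, and leave it attached in fresh medium for 24 hours. At harvest, the old medium goes to waste and the pellet gets two 10 mL washes. Only then will I seed the wells.

I can't assume that timing holds for spheroids. With every batch, I will let spare donors condition medium for two days, filter it, and apply it to tumor-only spheroids. If they end up brighter than those given medium from unstained donors, the rest was insufficient. This check misses dye passed by contact, so the main result also needs genetically labeled mitochondria.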